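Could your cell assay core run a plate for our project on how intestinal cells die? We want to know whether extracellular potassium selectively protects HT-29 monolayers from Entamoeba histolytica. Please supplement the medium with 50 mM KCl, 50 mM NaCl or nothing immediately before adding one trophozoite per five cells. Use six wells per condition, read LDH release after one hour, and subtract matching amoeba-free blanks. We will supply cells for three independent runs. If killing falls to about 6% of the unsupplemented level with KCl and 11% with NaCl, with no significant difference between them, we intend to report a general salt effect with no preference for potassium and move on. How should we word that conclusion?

The proposed numbers amount to 94% protection with KCl and 89% with NaCl, so both treatments have used up nearly all the assay's range. If unsupplemented amoebae released, say, 40% of total LDH, the comparison would be between 2.4% and 4.4%, each obtained by subtracting a blank that could be just as large. Six wells improve precision within a run, but there are only three independent replicates. A nonsignificant difference is unsurprising, even though residual killing differs almost twofold.

The dose is the deeper difficulty. Either salt adds roughly 100 mOsm per litre, about a third of normal osmolarity, which could suppress amoebic movement or attack enough to conceal an additional action of potassium. If protection were half-maximal at 5 mM KCl but required 25 mM NaCl, both curves could still be near the floor at 50 mM. Equal potency and a fivefold preference could therefore produce much the same plate, and more replicates at that dose would not reveal where either curve falls.

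Other objections carry less weight. Matched blanks account for salt-induced leakage from the monolayer, these concentrations are unlikely to inhibit LDH detection by 90%, and added chloride is equal in both arms. Protection by NaCl would thus be credible evidence that added potassium is not required at this dose. It would not establish an absence of preference, which has to be judged where protection is partial.

Write: "At 50 mM, both KCl and NaCl strongly reduced killing; near-maximal protection left potassium selectivity unresolved." I am confident that "no preference" is unsupported, although a concealed preference is only a risk. Before moving on, have us compare both salts at 0, 5, 10, 25 and 50 mM across your three runs, with matching blanks, and judge selectivity from the concentrations giving half-maximal protection.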